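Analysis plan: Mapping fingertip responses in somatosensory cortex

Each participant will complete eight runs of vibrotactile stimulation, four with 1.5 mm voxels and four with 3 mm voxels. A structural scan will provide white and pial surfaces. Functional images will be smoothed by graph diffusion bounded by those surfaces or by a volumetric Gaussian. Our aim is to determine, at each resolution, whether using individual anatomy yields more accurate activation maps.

Primary contrast. Diffusion will be tested against a Gaussian giving equal noise reduction, and against no smoothing. Equal-FWHM contrasts will be descriptive only, because bounded kernels combine fewer voxels and may score well for that reason alone. We expect this imbalance to be larger at 3 mm.

Calibration. Both filters will run at 3, 6, 9 and 12 mm. For each participant and resolution, 500 unit-variance white noise volumes will undergo the same resampling and smoothing as the data. Effective averaging, N, is defined as the inverse of the variance across those volumes. Every diffusion setting will be paired with a narrower Gaussian having the same median N over gray matter. Model residual variance will show how well the pairing holds under correlated noise.

Outcomes. Dice, correlation and absolute error against leave-one-run-out references will be plotted over N. Between-run reliability and the gray matter share of activation will be reported separately from accuracy.

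Decision rules. We will infer an anatomical benefit only from superiority at matched N. Coinciding curves will mean that averaging suffices as an explanation. Where neither filter surpasses unsmoothed data, we will describe any advantage as a smaller loss of agreement.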